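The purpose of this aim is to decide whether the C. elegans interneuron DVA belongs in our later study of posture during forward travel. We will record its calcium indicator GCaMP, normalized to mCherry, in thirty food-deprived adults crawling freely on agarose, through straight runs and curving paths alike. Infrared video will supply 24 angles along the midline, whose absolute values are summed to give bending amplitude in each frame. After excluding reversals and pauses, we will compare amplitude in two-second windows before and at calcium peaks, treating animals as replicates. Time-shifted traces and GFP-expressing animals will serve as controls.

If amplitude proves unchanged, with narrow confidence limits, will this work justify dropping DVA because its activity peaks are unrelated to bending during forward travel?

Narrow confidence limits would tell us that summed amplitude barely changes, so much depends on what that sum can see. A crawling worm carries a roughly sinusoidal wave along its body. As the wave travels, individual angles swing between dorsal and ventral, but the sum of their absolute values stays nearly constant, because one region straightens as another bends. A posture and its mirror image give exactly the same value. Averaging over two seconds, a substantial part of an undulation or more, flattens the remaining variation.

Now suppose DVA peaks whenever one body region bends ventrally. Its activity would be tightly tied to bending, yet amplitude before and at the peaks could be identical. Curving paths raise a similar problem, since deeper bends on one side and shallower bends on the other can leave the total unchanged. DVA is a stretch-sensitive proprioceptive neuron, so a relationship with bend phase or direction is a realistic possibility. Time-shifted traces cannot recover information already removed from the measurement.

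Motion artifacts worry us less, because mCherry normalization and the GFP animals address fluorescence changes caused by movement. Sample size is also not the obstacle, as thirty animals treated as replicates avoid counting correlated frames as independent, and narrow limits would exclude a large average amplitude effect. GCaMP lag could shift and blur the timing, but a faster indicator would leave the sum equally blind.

Those curving paths deserve another look, though, because they mean that we are adding together two behaviors. Could DVA accompany a shift between steering and ordinary undulation? A gain in either could offset a loss in the other, and keeping the signs would not reliably expose it, since turns to opposite sides average away. We can deduce the blind spot, but not how often it matters. That part comes from a small body of experimental evidence, which suggests that undulation and turning amplitudes tend to trade off, sometimes enough to hide a real effect entirely.

We should keep DVA until the two have been measured separately. Principal component analysis of all the postures supplies two leading shapes that describe the wave, and subtracting their contribution leaves turning. We would compare each mode's summed absolute angles before and at peaks during forward travel, retaining our controls. We should verify that the turning measure rises with path curvature, and also look for a preferred bend phase. The planned null would clearly be insufficient, although cancellation in DVA's case remains only a possibility.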